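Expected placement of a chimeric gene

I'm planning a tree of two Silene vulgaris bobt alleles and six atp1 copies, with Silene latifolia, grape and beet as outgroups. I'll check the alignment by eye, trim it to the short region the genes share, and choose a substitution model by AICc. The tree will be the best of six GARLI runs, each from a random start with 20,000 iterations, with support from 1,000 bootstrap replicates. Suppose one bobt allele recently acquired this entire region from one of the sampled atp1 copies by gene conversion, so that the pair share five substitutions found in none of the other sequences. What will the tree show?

The signal begins as five substitutions in the donor atp1 copy, which conversion transfers into one bobt allele. Trimming discards the rest of bobt but retains all five, because the converted tract covers the whole shared region. No unconverted flank remains to pull the two alleles together.

The search could settle on a suboptimal tree, but with only eleven sequences, six independent starts are very unlikely all to miss this grouping. Separating the pair would require repeated origins or losses of five substitutions, a large likelihood penalty under any reasonable model.

Resampling could also lose the signal in a short alignment. However, a bootstrap replicate omits all five sites with a probability of roughly e^-5, or under 1%.

The tree should therefore show the converted bobt allele as sister to its donor atp1 copy, apart from the other bobt allele, on very short terminal branches. Bootstrap support should be high, roughly 95% or more, although other nodes may be poorly resolved. This placement records the history of the converted region, which need not be that of the rest of bobt.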